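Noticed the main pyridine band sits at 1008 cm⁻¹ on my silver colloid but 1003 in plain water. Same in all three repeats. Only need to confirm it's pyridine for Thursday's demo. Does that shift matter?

No, that shift is normal and supports the identification. Pyridine's ring-breathing band sits at about 1003 cm⁻¹ in water and moves to around 1008 cm⁻¹ when the molecule binds to silver through its nitrogen. Your values are just what I'd expect, and there is nothing to correct.

For confirmation, look in the spectra you already have for the second strong band near 1036 cm⁻¹. That pair is the characteristic signature, and you may also see weaker bands near 623, 1215 and 1595 cm⁻¹. The relative heights can differ from those in water because the surface enhances some vibrations more than others.

A little preparation will help on Thursday:

- Use the same colloid batch, amounts and settings that worked in your three repeats.
- Mix the sample a few minutes before showing it, because aggregated colloid settles and the signal fades.
- Record a colloid blank without pyridine, so the audience can see that the pair appears only when you add it.
- Prepare the pyridine in a fume hood and bring it in a capped vial, and keep one of your good spectra on hand as a backup.

The shift is also worth showing. Overlay the water and colloid spectra, scaled to the same height, and those 5 cm⁻¹ become visible evidence that the enhanced signal comes from molecules on the silver.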